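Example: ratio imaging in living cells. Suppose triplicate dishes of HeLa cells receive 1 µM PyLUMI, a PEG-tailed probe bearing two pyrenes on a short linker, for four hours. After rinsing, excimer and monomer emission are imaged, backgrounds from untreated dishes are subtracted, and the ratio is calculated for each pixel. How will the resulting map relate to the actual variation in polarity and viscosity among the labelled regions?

The map should follow real differences in the probe's surroundings, giving a relative picture of polarity and viscosity combined.

An excimer forms when an excited pyrene meets an unexcited one before it decays. Viscous surroundings slow that encounter and favour monomer emission, whereas fluid surroundings allow more excimer. Polar surroundings also tend to push the hydrophobic pyrenes together. High ratios therefore generally mark more polar or more fluid regions, and low ratios mark less polar or more viscous ones.

Uneven uptake could distort the map if the pyrenes had to find partners on other molecules. Here each has a partner on a short tether, at an effective concentration of roughly millimolar or higher, well above what 1 µM loading is likely to supply. Pairing is thus mainly intramolecular. A region with twice as much probe gives twice the signal in both channels, leaving the background-corrected ratio unchanged. Regions of different brightness can therefore be compared directly, although one ratio does not give separate values for the two properties.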